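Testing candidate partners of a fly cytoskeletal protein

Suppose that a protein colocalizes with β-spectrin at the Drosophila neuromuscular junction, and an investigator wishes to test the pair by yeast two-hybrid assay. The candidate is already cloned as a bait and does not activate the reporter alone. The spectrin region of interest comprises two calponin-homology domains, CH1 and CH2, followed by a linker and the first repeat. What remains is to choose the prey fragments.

A sound panel includes a fragment that begins within CH2. Domain boundaries are good guides to folding, but an intact domain may contain its own inhibitor. In mammalian β-spectrins, the first helix of CH2 can hold an interaction near the detection limit after CH1 has been removed. Deleting that helix too can make the signal strong. A panel of whole domains may thus agree on a false negative.

Locate the helix by aligning the fly protein with a mammalian structure. Begin the first prey immediately after it, retaining the remainder of CH2, the linker and the first repeat, since a site may span their junctions. Make a second prey that differs only by including the helix. This reveals inhibition and accommodates partners requiring intact CH2. Use the entire region as a third prey if CH1 binding is plausible.

Rank growth across 0–200 mM 3-aminotriazole, including 1, 2, 5 and 10 mM, and verify expression of weak preys. An opened fold can be sticky, so test an equivalently shortened paralogue and bait point mutants. Inhibition in the fly protein remains a prediction until the matched preys are compared.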